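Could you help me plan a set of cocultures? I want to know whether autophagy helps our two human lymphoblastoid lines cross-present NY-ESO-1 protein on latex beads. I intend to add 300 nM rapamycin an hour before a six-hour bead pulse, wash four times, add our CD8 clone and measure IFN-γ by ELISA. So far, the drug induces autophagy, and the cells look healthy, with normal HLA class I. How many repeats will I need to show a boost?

Your signal arises from uptake, processing, stimulation by the B cell and secretion by the T cell, so it records drug effects on all four. Plan for a decrease. Even after washing, rapamycin can lower responses to minimal peptide, which needs no processing, while viability, uptake and class I look normal. The evidence is narrow, so pilot this in both lines.

1. Run beads and minimal peptide, each with drug and vehicle. Titrate them to similar, subsaturating responses, since excess peptide hides suppression.
2. Within each experiment, calculate R = drug response / vehicle response, then D = ln(R for beads) − ln(R for peptide).
3. Test D against zero, assuming general suppression scales both arms equally. Two reduced ratios with D near zero suggest general suppression.
4. Measure labelled-bead uptake, and credit processing only with a difference that uptake cannot explain.
5. Allow about 8(s/d)² + 2 independent experiments for 80% power at two-sided α = 0.05. Here d is the log effect sought and s its standard deviation across pilot experiments. Use ln(R) for the net decrease and D for processing.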